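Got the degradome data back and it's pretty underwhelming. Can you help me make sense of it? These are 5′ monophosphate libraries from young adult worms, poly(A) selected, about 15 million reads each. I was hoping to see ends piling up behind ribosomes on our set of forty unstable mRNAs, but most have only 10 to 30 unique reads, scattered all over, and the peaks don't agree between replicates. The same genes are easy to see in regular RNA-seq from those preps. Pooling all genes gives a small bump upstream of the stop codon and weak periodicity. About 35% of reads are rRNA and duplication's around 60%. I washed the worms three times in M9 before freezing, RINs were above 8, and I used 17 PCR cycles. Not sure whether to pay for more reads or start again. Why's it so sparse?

Most likely the libraries captured too few molecules, so I'd start again. Decay intermediates are a tiny fraction of each mRNA, and poly(A) selection loses those already deadenylated, which explains why RNA-seq sees these genes easily. At 10 to 30 reads per gene, peaks won't reproduce, but your stop codon bump and periodicity suggest real cotranslational decay underneath.

To check, subsample the mRNA-mapped reads and plot unique ends on your forty genes against depth. A plateau means more sequencing won't help. If it's still climbing steeply, a top-up could improve gene totals, but locating peaks takes hundreds of reads per gene. Recalculate duplication without rRNA too, remembering that without UMIs, real pileups look like duplicates.

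The likeliest bottleneck is low input or poor ligation, given 17 cycles and that duplication. Start with 50 to 75 µg of total RNA if you're selecting poly(A), use a UMI adapter with fresh ATP and PEG, and set the cycle number by qPCR, aiming for 12 to 14. Next comes the selection itself. Split one prep and compare it with 5 µg depleted of rRNA using worm-specific probes, then randomly primed. Ligate before depletion, since RNase H methods create new 5′ phosphates. Sequence both shallowly and choose whichever gives more unique molecules on your targets. Also map your existing reads to E. coli. If they take a large share, let the worms clear their guts for 20 to 30 minutes before freezing.

If coverage stays thin, use gene-specific primers on the ligated RNA, or analyze the forty as a group against expression-matched stable mRNAs, which you can try today. Look about 17 nucleotides upstream of the stop. I'd keep xrn-1 RNAi as a control only, because that enzyme makes the ribosome-trailing ends you want.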